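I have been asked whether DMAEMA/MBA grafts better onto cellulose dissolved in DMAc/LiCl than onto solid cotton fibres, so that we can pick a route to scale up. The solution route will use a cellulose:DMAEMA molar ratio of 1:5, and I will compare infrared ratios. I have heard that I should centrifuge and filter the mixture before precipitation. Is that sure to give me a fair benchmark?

For removing coarse microgel, yes. At 1:5, separate particles carry most of the PDMAEMA signal and survive water washing, so direct precipitation would greatly flatter the solution route.

It won't prove that what remains is bonded, since trapped chains or finer gel would absorb identically. I can estimate carry-over by processing cellulose solution blended with separately polymerized DMAEMA/MBA.

I will dilute sample and blank fivefold with DMAc/LiCl, spin at 1,448 × g for 10 minutes, and filter the supernatants through a 10–16 µm sinter. Then I will precipitate in water, wash, dry, and take those 1724/897 cm⁻¹ readings into the fibre comparison.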